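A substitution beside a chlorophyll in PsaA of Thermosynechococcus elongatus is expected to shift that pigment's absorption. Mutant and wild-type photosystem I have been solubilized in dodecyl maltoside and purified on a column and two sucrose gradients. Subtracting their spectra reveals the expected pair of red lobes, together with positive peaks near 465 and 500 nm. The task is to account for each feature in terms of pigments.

Each spectrum arises from integral pigments plus any loose carotenoid that travelled with them. Scale the baseline-corrected absorbance as S = N × A/Q, where Q is its 550–750 nm area and N is the chlorophyll count per monomer, equal here for both strains. Carotenoid barely contributes to Q, so

S = P + cK,

where P is the integral spectrum, K the carotenoid spectrum and c the loose amount per monomer. Mutant minus wild type is then

D = ΔP + ΔcK.

Even after two gradients, Δc need not be zero. Positive peaks at 350–520 nm could therefore belong to either term, and one subtraction cannot distinguish them.

Gentle repurification reduces c while preserving P. Run both samples in parallel through another 10–30% sucrose gradient containing 0.05% dodecyl maltoside, collect the same oligomer, and remeasure. Now

D(before) − D(after) = [Δc(before) − Δc(after)]K.

Thus peaks that disappear while the red lobes stay fixed came from loose pigment. Changing red lobes suggest damage or free chlorophyll. The number of gradients needed is poorly established, so repeat if the peaks merely shrink. Only persistent features exceeding the variation among wild-type preparations are candidates for ΔP.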